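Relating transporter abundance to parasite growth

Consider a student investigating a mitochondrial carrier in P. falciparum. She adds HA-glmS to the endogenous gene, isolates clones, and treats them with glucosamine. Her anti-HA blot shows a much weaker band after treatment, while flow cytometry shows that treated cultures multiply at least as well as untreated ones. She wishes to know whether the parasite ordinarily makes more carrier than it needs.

Her untreated clones cannot define the ordinary amount, because the cassette may itself have altered expression. Were they to make 2.5 times the parental amount, removing 60% would only restore the normal level. Evidence on such shifts is too sparse to predict one at a given gene.

She should therefore culture parent and clones with and without glucosamine, using at least three biological replicates and stage-matched harvests. The parent lacks HA, so she must quantify the carrier with a native-protein antibody or targeted mass spectrometry. Normalised signals give three ratios, each reported with uncertainty:

- The baseline is B = untreated clone / untreated parent.
- The surviving fraction is r = treated clone / untreated clone.
- The level relative to wild type is W = B × r.

Glucosamine should leave the parent unaffected, and anti-HA should reproduce r. She should then follow growth in all four groups, ideally through three or more cycles. A high B, with slow growth that treatment relieves, suggests harm from excess carrier. A W near one calls for deeper depletion or conditional deletion. Only a W well below one with parental growth supports spare capacity, and the remaining carrier may still be essential.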